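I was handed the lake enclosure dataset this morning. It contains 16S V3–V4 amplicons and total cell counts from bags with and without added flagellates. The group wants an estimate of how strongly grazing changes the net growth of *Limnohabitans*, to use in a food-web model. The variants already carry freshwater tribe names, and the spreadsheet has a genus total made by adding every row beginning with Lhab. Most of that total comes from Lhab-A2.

Before fitting rates, I need to know whose growth I would be measuring. Lhab-A2 apparently includes *Polaromonas* relatives, so this total could blend two genera. Rechecking against the fixed database alignment would preserve its errors. I'll degap the references, add long sequences from cultured members of every neighbouring genus, and realign them with our variants in MAFFT. Then I'll build trees before and after trimming everything to V3–V4. Only variants supported within *Limnohabitans* both times will enter the growth calculation. Unstable ones will stay as Comamonadaceae with their tribe names.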